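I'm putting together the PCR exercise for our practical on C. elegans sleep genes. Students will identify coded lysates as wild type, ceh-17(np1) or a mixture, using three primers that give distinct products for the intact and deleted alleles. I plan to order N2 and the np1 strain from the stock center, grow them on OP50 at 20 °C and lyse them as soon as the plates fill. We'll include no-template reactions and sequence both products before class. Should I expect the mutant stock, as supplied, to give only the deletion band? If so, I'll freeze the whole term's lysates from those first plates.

The np1 allele is a deletion in ceh-17, which is needed for proper development of the sleep-promoting ALA neuron. What matters for the banding pattern is whether a stock carrying it has any reason to retain an intact copy. A lethal or sterile deletion would have to be maintained through heterozygotes, usually with a balancer, and a plate lysate would then give both bands and look just like the intended mixture. But animals lacking ceh-17 are viable and fertile, so the strain can be kept as a homozygote. Selfing hermaphrodites will preserve that genotype while the plates fill.

Could something else supply an intact template? The lysates will contain some OP50, but E. coli has no ceh-17 locus, and a chance bacterial product of just the right size is unlikely. Growth at 20 °C is routine, and neither crowding nor starvation will restore deleted DNA. Stray N2 worms or carryover between tubes are possible, though these are ordinary handling risks, and lysing the first plates leaves little opportunity for the stocks to become mixed.

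The three-primer design could mislead if the internal primer lay outside the deletion, or if one product strongly outcompeted the other in the mixture. Those would be problems with the assay, however, and could be corrected through the primers or mixing ratio without replacing the worms. Both products are already being amplified and sequenced before class, which will establish their identities and show the band pattern along the way. The no-template reactions cover contaminated reagents.

That leaves storage, and frozen worm lysates should remain adequate for short genotyping products over a term. Even an unexpected failure would cost only another round of plates, so I see little to gain from isolating single animals and genotyping their descendants first.

Yes, I would expect the supplied mutant stock to give only the deletion band. Go ahead and freeze the term's lysates from those first plates.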